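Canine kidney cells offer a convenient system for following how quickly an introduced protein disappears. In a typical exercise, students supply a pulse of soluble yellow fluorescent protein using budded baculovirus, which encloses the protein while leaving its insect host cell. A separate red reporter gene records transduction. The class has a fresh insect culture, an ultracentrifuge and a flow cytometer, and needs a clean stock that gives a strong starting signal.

The strength of the pulse depends heavily on when the virus meets a filter. Habit puts filtration last, but a filtered concentrate may supply very little protein despite an almost normal titre. One plausible, unconfirmed explanation is that the loose envelope tears and spills its contents while the genome remains deliverable.

Filter while the material is dilute. After removing cells at 4,000 × g for 10 minutes, run the supernatant through 0.45 µm PVDF. Collect the virions in sterile tubes at 80,000 × g for 90 minutes, and ease them into ice-cold sterile PBS, pH 7.4, using 1 mL per 35 mL of supernatant. From here onward, cleanliness rests on aseptic handling, and the stock is never filtered again. Culture a little to detect contamination, and refrigerate the rest for no more than two weeks.

Approve the preparation by the yellow fluorescence of recipient cells at 4–8 hours, when the signal should be near its peak. Red fluorescence the following day establishes only that DNA arrived.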